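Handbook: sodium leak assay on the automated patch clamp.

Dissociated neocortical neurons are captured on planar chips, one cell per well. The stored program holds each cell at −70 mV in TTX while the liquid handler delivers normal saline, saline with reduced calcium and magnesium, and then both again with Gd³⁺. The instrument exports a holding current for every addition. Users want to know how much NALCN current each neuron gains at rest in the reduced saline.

Add voltage steps before running the plate. Low divalents can bring on an outward current that Gd³⁺ also blocks, so holding current may reveal as little as a third of the NALCN gain. Filling more wells leaves this bias intact.

1. Include 1 µM TTX in every reservoir, because low divalents shift sodium window current toward rest.

2. Program 50 ms pulses from the holding potential to voltages between −100 and −50 mV, spaced 10 mV apart. This reaches the range where the outward current appears minimal.

3. Disable automatic leak subtraction, which would erase the signal. Run the pulses in both salines, then in both with 10 µM Gd³⁺.

4. Export each pulse's final 5 ms average and compute D(V) = [I(low) − I(normal)] − [I(low, Gd) − I(normal, Gd)]. This isolates the blocker-sensitive gain within each well.

5. Look for reversal well negative of 0 mV or transient outward current at −60 to −50 mV. Either signals contamination. The current is unidentified and was inferred in a single preparation, so check even with a Cs⁺ internal. If D is linear and heads to zero near 0 mV, holding current suffices.

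6. Confirm that D(V)/V settles to a constant at the most negative pulses. Otherwise the anchor is doubtful, so extend the range and mark the well unresolved.

7. Calculate the resting gain as D(−100) × 70/100, the driving-force correction for reversal at 0 mV. Avoid the software's line fit, which includes contaminated voltages.

8. Flag inward current that decays during a pulse, because scaling assumes constant conductance. NALCN in cell lines can lose conductance on hyperpolarization, which could leave the estimate nearly threefold too small. A more negative anchor may worsen this, and flat traces do not exclude it.

9. Report the scaled and directly measured values together, calling neither an upper bound. The estimate can also run high, since Gd³⁺ is nonselective. Firm attribution takes knockdown or knockout.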